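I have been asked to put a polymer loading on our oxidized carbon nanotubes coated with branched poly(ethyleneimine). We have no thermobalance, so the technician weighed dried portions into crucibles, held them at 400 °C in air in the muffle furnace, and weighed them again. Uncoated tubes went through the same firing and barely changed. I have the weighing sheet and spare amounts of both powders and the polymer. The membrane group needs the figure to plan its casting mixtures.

A crucible weighing records everything that left as gas, whatever its source. Polyamine-coated tubes appear to burn with their coating at temperatures that bare tubes withstand, so subtracting the blank could still leave me with two or three times the true loading. Firing the polymer alone would miss that interaction too.

I need a marker for the polymer, and nitrogen will serve. I will wash the unfired coated powder free of loose polymer and nitrogen-containing reagents or solvents. Then I will send it for CHN elemental analysis with the starting tubes and the same polymer, all thoroughly dried. From the nitrogen mass percentages, polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). The remainder is nanotube. This assumes that binding leaves the polymer's composition unchanged, and the nitrogen gain must stand clear of replicate scatter.

Early burning has only been inferred, from a few coatings heated under oxygen, so I will check our furnace data for it. A loss far beyond my calculated loading plus the blank's share would point that way. Meanwhile, the sheet gives me only a mass loss.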